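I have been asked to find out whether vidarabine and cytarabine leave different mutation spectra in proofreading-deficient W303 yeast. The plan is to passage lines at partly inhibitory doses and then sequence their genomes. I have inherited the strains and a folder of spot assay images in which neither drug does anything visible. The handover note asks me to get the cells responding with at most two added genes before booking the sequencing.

I need both drugs active, or I could end up reporting spontaneous mutations as a drug's spectrum.

My first thought is to imitate a BrdU strain, with hENT1 and a broad kinase such as deoxycytidine kinase (DCK). But which step is actually limiting? On defined medium without thiamine, adenine, uracil and leucine, it is mainly the initial phosphorylation, and native import is adequate. DCK should cover cytarabine but is relatively poor with vidarabine, and the yeast adenosine kinase won't help enough. So my two genes are human DCK and human adenosine kinase, ADK.

I'll integrate them together at LEU2, fix ade2 and ura3, and stay on that medium for every passage, since I can't count on uptake in YPD.

The right doses are uncertain. I'll begin near 10–20 μM and read threefold spots over five days, comparing the engineered parent, the engineered Pol δ proofreading mutant and kinase-free cells. I'll also passage untreated lines and blot both kinases at the start and end, because a line that loses expression could escape the drug.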